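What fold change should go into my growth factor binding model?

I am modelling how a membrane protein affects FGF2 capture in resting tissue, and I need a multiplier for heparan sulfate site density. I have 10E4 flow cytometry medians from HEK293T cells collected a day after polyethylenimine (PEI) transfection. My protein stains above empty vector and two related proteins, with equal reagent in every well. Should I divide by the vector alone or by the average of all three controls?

Best answer: Repeat the comparison with a delivery reagent that you have shown does not lower heparan sulfate staining, and take your multiplier from that. PEI binds heparan sulfate proteoglycans and promotes their uptake, so both of your proposed denominators may be depleted. If your protein slows that uptake, it will beat all three controls even when the correct resting multiplier is one. Equal dosing only cancels an effect that is the same for every construct.

1. Transfect your plasmid, empty vector and one control membrane protein with Lipofectamine. Run the same set with PEI, and keep some cells untreated.
2. Detach everything at the same time without trypsin, stain with 10E4, and subtract background from each median.
3. Compare the two vector samples with untreated cells. This measures the PEI loss under your conditions and tests the lipid, which can also engage proteoglycans. If the lipid changes staining, move to electroporation or a stable inducible line.
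4. Check that both reagents put similar amounts of your protein on the surface. Use a probe that does not bind heparan sulfate.
5. Work out R = test / empty vector within each reagent. Then estimate log(R with PEI) − log(R with lipid), with a confidence interval across independent transfections. An interval above zero indicates that PEI enlarges the apparent effect.

If staining rises with both reagents and exceeds untreated cells, use the lipid R and its uncertainty, remembering that 10E4 staining is only a proxy for FGF2 sites. If it rises only with PEI, toward the untreated level, that suggests protection and gives you no basis for adding sites to resting tissue.

Do not lower the model's endocytosis rate instead without measuring internalization, because shedding or epitope masking can also reduce staining. The evidence for protection is largely qualitative and comes from one protein in one cell line, so your own comparison should settle the parameter.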